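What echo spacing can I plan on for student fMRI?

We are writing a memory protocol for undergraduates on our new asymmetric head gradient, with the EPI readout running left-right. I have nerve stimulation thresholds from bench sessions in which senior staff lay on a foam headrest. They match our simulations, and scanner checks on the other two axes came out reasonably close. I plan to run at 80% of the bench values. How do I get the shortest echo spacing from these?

Best answer: Measure the left-right threshold in the scanner before fixing any timing. That axis can stimulate the face, and its threshold may be a third or more below the bench value even when simulations and the other axes look fine.

Your bench setup could flatter it twice. It rises with age, and it rises as the head sits farther footward, perhaps by 20 mT/m per centimeter. Those sizes rest on one coil, so check yours.

Recruit 20–30 people of student age. Use your actual RF coil at its deepest working insertion, and measure the glabella's offset from isocenter on localizers. At several rise times, raise the amplitude to first sensation, then repeat 2 and 4 cm footward.

Fit sensation versus none by logistic regression on amplitude, rise time, age and offset, letting age and offset interact with rise time. Keep people who never felt anything. Evaluate the curve for students at full insertion, and choose readout ramps comfortably below the median, where half would feel stimulation. Calculate echo spacing from that waveform.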